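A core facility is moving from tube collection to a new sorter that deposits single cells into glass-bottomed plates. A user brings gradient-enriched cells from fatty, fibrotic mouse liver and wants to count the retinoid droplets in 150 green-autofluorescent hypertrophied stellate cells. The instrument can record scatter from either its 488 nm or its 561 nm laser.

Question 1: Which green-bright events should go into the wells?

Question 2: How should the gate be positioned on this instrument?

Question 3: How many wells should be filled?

Answer 1: Cap side scatter and deposit the medium band. The highest-scattering cells seem promising, but most arrive opaque and uniformly fluorescent, with no droplets to count.

Answer 2: Use linear side scatter, preferably at 561 nm, to separate the bands. Deposit samples of each, examine them microscopically, and cut where opaque cells start dominating. Old channel values will not transfer, and evidence across sorters is lacking.

Answer 3: Since only around half will be intact, fill 300–450 wells, plus extra for failed deposits. Image the intact cells that day.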